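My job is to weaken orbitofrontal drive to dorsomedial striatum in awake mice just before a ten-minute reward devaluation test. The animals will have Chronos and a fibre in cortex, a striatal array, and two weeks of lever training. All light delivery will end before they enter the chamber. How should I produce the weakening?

Light acting as a cue during choice is the obvious worry, but the laser will be off by then.

What I'm less sure of is where to get a recipe, since the familiar ones come from isolated tissue. A procedure can lose its effect in the intact system while still being delivered perfectly. If I borrowed a low-frequency slice train and it did nothing, normal behaviour would persuade me that this input is dispensable.

Some slice protocols survive the move to awake animals. In this pathway, though, 5 Hz for 15 minutes can leave responses at control levels, as can theta-burst, whereas five minutes at 60 Hz depresses them strongly. The evidence is limited and labs' results differ, so I need my own pilot.

I'll compare 5 Hz, 60 Hz and test pulses alone, probing with 15 ms pulses at 0.2 Hz for 30 minutes either side. I'll track movement too, because slowing after 60 Hz could reduce pressing. I'll adopt 60 Hz if its depression exceeds control drift and lasts long enough to cover the test.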